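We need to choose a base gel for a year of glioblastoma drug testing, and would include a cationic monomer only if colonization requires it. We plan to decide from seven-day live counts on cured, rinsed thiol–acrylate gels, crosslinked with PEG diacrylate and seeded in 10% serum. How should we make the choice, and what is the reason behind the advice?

Compare every formulation, neutral included, both rinsed and after several days of water dialysis followed by 1 hour in 70% ethanol. Wash, equilibrate and seed them together.

Each count reflects recipe and processing, so judging the recipe requires varying both. Treatment multiplies live counts on neutral gels roughly tenfold, matching highly charged gels, so rinsed counts alone would mislead your choice. That effect is established for one line, but its cause is unknown. Treatment might extract leftovers or alter the gel.

If your neutral gels catch up, omit the monomer and adopt the treatment. Otherwise, keep the monomer.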